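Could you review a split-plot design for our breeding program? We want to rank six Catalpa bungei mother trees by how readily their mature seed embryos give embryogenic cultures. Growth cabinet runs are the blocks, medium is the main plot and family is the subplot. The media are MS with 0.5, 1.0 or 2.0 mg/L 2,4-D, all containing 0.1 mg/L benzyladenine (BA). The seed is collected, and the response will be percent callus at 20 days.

Keep the blocking, but change the media and the response. All three treatments are likely to yield brown callus that turns necrotic, so you could end up ranking families on tissue that never makes an embryo.

Make the main plots 1.0, 1.5 and 2.0 mg/L BA in MS with 0.2 mg/L naphthaleneacetic acid (NAA), incubated dark at 25°C. Give each combination three replicates of about 27 explants. Record each callus color separately and analyze the green fraction, which may exceed half on the better media. Between similar media, favor less browning.

Treat that ranking as provisional, because embryogenic tissue appears only after further transfers. Keeping family labels, grow the green, compact pieces under 16-hour days on DKW plus 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Then switch yellow-green pieces back to MS plus 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Rank families by embryogenic calli per starting explant.

Little is known about how families differ here, so a small 2,4-D control for each is worthwhile.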